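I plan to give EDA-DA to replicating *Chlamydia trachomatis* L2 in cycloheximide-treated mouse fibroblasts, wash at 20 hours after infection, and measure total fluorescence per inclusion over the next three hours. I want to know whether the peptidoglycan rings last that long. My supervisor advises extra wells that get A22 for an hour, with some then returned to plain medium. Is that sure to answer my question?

Yes for revealing reusable label, but no for measuring normal ring lifetime. Without those wells, you will see a flat total that cannot distinguish persistence from replacement. In your system, inhibiting MreB erases ring signal within an hour, and washout restores it without fresh probe, even against excess unlabeled D-Ala-D-Ala.

Chase for one hour with and without 75 µM A22, and compare totals. Wash additional treated wells and fix them after 30 and 60 minutes in plain medium to detect recovery. Because A22 might itself provoke breakdown, report the drop as loss under MreB inhibition.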